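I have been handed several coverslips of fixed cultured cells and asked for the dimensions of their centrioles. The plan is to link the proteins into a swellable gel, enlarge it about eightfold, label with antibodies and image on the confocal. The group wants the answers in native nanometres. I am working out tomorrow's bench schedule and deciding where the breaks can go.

I must stop the separate methacrolein anchoring step (0.1%, 37 °C) after 7–10 minutes and wash immediately in PBS, so no break goes there. Longer exposure holds dense structures back although the gel still swells. Twenty minutes would cost about 15% of centriole diameter, and three hours about a third, leaving roughly fivefold expansion in an eightfold gel. Going much shorter also reduces diameter. Evidence for this window is limited, so I will check that expanded diameter divided by independently known native diameter, for the same marker, matches my gel factor.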